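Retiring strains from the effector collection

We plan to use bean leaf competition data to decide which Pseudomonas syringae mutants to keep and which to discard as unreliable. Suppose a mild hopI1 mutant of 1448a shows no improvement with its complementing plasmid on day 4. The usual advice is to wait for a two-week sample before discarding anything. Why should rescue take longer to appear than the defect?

The cause is unsettled: plasmid-borne dosage or expression may be wrong early, or vector cost may hide the benefit during rapid growth. Either way, rescue in this system is undetectable on day 4 and substantial by day 14.

1. Use the native promoter, because strong overexpression itself reduces growth.
2. Compete complemented and empty-vector mutants separately against wild type, because defects can fade unaided.
3. Retain the stock through day 14, because earlier harvests make sound strains look faulty. Mark it as verified if the complemented competitive index is then significantly higher.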